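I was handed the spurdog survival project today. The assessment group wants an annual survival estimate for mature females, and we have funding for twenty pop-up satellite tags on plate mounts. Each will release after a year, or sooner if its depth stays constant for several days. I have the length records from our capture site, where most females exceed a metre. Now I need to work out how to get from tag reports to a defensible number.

A tag's record can end while its shark is perfectly healthy, because wires seated only in muscle can work free after six or seven months. If I called those endings deaths, I would understate survival. If I censored them, I could have hardly any animals left for the closing months.

So I must solve this on the boat. I will mount the plates well forward, with the leading wire through the cartilage at the first dorsal spine's base and the trailing wire through the muscle behind. I need a full-sized carcass first, since there is no known depth to aim for and I must miss the hard spine and backbone. The needle should meet more resistance when it enters cartilage.

I cannot assume perfect retention, given how little evidence there is. I will try to retrieve early tags, reading attached plates and harness as likely pull-through, and examine wire positions on recaptures. Constant-depth releases will count as possible deaths. Sensor faults and recaptures get their own categories, and silent tags remain unknown.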